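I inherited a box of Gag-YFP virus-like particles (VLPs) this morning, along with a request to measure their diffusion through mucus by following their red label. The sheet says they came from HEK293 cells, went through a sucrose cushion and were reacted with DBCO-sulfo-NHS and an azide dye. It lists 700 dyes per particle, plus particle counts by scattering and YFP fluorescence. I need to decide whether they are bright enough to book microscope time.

But whose dye is it? Extracellular vesicles will have co-purified, and coming from the same cells doesn't make them equally reactive. They could hold almost everything, leaving just a few VLPs per hundred visibly red.

I'll test that explanation first. My vesicle fraction is f = 1 − YFP count/scattering count. I'll label mock-transfection vesicles, matching growth history, vesicle concentration and reaction. If they reach about 700/f dyes each, vesicles suffice to explain the sheet. Then I'll check how many YFP spots are also red before calling any red track a VLP.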